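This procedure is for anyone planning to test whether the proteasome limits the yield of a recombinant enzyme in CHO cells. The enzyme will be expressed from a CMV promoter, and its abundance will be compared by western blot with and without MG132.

1. Collect RNA for every blotted condition, including vehicle. In chicken LMH cells, 50 µM MG132 for 24 hours lowers CMV-driven serum amyloid A mRNA and protein. Whether CHO constructs behave similarly is unproven, so check yours.
2. Treat with DNase and quantify the enzyme's own transcript by RT-qPCR, because stable endogenous transcripts cannot speak for it.
3. If it holds steady in healthy cells with inhibited proteasomes, interpret the bands normally.
4. If it falls, the bands confound synthesis with destruction. Measure turnover with a short chase instead.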